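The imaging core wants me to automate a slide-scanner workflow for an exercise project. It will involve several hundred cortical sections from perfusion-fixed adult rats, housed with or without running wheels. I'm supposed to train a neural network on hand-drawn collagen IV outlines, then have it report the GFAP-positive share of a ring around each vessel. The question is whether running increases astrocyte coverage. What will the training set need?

The annotations and the network would both rely on collagen IV, so they could agree beautifully while missing the same vessels. In adult rat cortex after perfusion fixation, GFAP-rich segments very often show barely any collagen IV. That includes healthy animals and pepsin-treated sections. More training outlines from that channel won't supply what it doesn't show.

First, I'll take spare sections from runners and sedentary rats and stain GFAP, collagen IV and an endothelial marker, checking that the last comes through retrieval unbroken.

Second, I'll collect confocal z-stacks. In a single scanner plane, I could mistake a vessel leaving focus for a staining gap.

Third, I'll pick segments in the endothelial channel and work out the collagen-negative proportion for those rich and poor in GFAP, at matching depths and diameters. Without this I can't say which way the original workflow would err, as a vessel with neither signal is easy to miss.

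Fourth, if there are gaps, I'll try an independent label as both the annotation channel and the network's input. The endothelial stain is my first candidate. For rats still awaiting perfusion, a cold fluorescent dextran–acrylamide cast is another, since in mice it fills nearly the entire network without harming GFAP staining. Also in mice, injected or perfused tomato lectin can leave some two-fifths of vessel area dark, and fluorescent gelatin gives uneven staining with less GFAP-positive area, so neither is a safe shortcut.

Fifth, I'll confirm in our own rats that the candidate is continuous and that GFAP matches conventionally processed tissue. I'll keep GFAP out of the segmentation input, or the network could learn to find vessels by the very thing I'm measuring.

Last, I'll test on held-out animals from both groups, then calculate GFAP-positive ring area over total ring area per rat.

I'll book the confocal now and start annotating once the vessel channel passes.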